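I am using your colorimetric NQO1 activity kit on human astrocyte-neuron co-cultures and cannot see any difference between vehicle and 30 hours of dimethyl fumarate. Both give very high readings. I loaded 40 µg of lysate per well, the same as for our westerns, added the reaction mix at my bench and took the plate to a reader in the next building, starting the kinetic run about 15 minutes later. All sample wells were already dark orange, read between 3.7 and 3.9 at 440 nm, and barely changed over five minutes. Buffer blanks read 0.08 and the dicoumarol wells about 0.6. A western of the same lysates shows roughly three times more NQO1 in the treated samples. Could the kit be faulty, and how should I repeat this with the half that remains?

The kit is very probably fine. The reaction had run beyond the reader's range before you started measuring, so both groups looked the same. Your low blanks and strong dicoumarol inhibition show that the chemistry works and that most of the signal is NQO1. You need much less lysate and an immediate read.

1. Use lysate stored at −80 °C in the kit's extraction buffer, or the same nondenaturing preparation you just tested. Keep it on ice and avoid repeated thawing.
2. Spend a few wells on a pilot. Try 0.1, 0.5 and 2 µg of a treated lysate, each with and without dicoumarol, plus a blank. Treated samples should be fastest, so they set the upper limit.
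3. Carry the loaded plate, reagents and a multichannel pipette to the reader. Set up the program first, then add freshly prepared reaction mix there.
4. Read at 440 nm every 20 to 30 seconds for five to ten minutes. Choose a loading that gives a straight line and stays below about 1.5 absorbance units, with the rate proportional to protein. Dilute further if necessary.
5. Run vehicle and treated samples at that loading in duplicate, with matched dicoumarol wells. Subtract the inhibited slope from the total slope and divide by the protein loaded.

Count the wells needed for the final comparison before running the pilot, and mix only enough reagent for each run. If you are short, keep independent cultures in preference to technical duplicates.

If you cannot pipette at the reader, use the pilot to find a loading low enough to remain linear after the walk, and carry the plate covered from light.

You should then see higher activity after dimethyl fumarate, though it need not match the western's threefold change exactly. If diluted samples still give no usable slope, send us the raw traces and kit lot number.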